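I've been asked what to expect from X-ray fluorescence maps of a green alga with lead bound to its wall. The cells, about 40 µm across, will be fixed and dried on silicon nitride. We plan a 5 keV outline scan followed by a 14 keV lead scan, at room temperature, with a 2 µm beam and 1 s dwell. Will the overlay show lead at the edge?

Resolution would be most people's first doubt, but twenty beam widths across a cell is ample to distinguish rim from centre. What bothers me is that we draw the border with a probe that might disturb it, then come back to see what lies within. Anything that tightens under the first exposure will carry its surface inside its own recorded border.

Fixed, dried cells on sapphire can shrink at 5 keV, probably owing to dose. If these algae do too, I expect a lead ring smaller than the outline, easily misread as storage beneath the wall. That's only a suspicion: results vary among labs, and a walled cell on another support may hold its shape.

To find out, I'll photograph a spare alga, scan it at the planned 5 keV settings, and photograph it again. For the real cells I'll put the 14 keV lead map first, keeping full spectra, and the outline last, at the shortest dwell that works. If that outline misses the first scan's zinc edge by more than about 2 µm, I'll reduce the dose or use a photograph taken before exposure.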